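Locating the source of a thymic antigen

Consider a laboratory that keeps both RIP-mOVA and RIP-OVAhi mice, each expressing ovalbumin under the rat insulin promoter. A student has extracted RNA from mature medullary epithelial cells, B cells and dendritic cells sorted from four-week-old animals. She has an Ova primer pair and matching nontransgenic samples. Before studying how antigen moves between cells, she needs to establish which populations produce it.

Survey each line separately, because a shared promoter does not ensure a shared pattern. Expect routine qPCR to mark only mature medullary epithelium in RIP-OVAhi, but several subsets, including dendritic cells, in RIP-mOVA. Standard cDNA represents both strands, so antisense RNA may explain the difference, although this is unsettled.

For unexpected positives, make separate cDNAs with the reverse primer (sense) and the forward primer (antisense). Quantify against standards, subtract a no-primer control, and confirm sense RNA in situ. Infer transfer only where cells present antigen without containing sense transcript.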